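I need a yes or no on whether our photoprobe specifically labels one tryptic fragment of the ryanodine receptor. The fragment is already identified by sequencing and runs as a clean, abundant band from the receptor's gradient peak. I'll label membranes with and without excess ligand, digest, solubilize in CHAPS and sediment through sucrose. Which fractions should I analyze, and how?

Choosing fractions means leaving material behind, which skews any account of the whole if the abandoned part is unusual. A digested receptor can indeed sediment normally after losing a heavily labeled piece to the upper fractions, and the peak then overstates the other pieces' shares.

Your question, however, involves no share of a total. You know where your fragment travels, and label on some other piece cannot change whether yours is labeled.

Use the peak fractions. Run the two conditions side by side, measure your band's label-to-stain ratio in each, and subtract the value with competitor from the value without. A reproducibly positive difference means that the fragment is specifically labeled.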